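Boiled enzyme painted on a leaf digests nothing, yet it improves the survival of beetle larvae that cannot break down plant cell walls. It probably serves as accessible food. Comparing active enzyme with solvent alone therefore overstates what catalysis achieves.

Incidental effects can also hide real ones. Yeast added to cultured gut lining raise its electrical resistance, possibly by their physical presence, so the barrier seems tighter even while its junctions weaken. In each case, an untreated reference lumps together the specific action and the side effects of exposure.

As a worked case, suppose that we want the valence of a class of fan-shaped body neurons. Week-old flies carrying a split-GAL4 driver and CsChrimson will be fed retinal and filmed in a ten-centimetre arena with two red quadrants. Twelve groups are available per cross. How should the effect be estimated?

Light is the exposure here, and activation the specific action. A response to light could inflate approach, as protein inflates rescue, or mask avoidance, as yeast mask damage. Empty split-GAL4 controls can in fact prefer red light when empty conventional GAL4 controls do not. The evidence is limited and the cause unknown.

Zero is thus an unsafe baseline. The yeast problem requires another readout, but flies offer a counterpart to boiled enzyme: both empty hemidrivers crossed to the same effector stock. Interleave twelve such groups, identically reared, fed and lit. Calculate (lit − dark)/total per group, then subtract the control mean. Should controls average +0.25 and experimental flies zero, report −0.25, and conclude relative avoidance if its confidence interval excludes zero.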